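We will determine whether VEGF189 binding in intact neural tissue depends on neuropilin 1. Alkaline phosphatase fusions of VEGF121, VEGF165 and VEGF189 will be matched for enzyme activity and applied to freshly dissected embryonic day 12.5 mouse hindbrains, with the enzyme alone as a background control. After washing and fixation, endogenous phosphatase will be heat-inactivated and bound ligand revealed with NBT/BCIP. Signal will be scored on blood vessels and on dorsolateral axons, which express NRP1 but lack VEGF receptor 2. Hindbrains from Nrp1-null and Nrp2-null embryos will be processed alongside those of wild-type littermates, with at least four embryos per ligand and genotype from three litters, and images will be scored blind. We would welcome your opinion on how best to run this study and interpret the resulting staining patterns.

Let's follow a VEGF189 molecule into the hindbrain. It meets heparan sulphate, neuropilins and, on vessels, VEGF receptors. Could heparan sulphate hold enough to hide NRP1 dependence? It would have to reproduce the axonal pattern without NRP1. Diffuse background is more likely, and our null tissue tests this directly.

Meanwhile, the cells are cooling and may internalise some ligand. Over an hour or two, we should lose little receptor or tissue structure, particularly with prompt dissection and equal timing. Washing removes free ligand, fixation holds the rest, and the placental phosphatase tag survives heating.

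Could a blank mutant simply lack the axons? Nrp1 loss disturbs their guidance and bundling, but whole tracts would have to disappear, which is unlikely. We can confirm their presence with neurofilament staining, and should collect mutants with beating hearts because they die around this stage.

So we run it as planned, using axons as the decisive readout. We expect VEGF165 and VEGF189 to label wild-type and Nrp2-null axons but not Nrp1-null axons, with VEGF121 giving little axonal signal and enzyme alone none. That pattern establishes NRP1-dependent binding to axons. Vessel staining may persist in Nrp1 nulls through VEGF receptors without contradicting it.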